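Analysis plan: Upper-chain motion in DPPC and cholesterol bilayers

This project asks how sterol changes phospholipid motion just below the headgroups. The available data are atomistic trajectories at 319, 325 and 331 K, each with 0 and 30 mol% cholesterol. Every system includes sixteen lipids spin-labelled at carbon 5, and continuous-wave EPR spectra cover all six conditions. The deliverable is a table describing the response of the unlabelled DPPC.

Primary outcomes. Host order and effective correlation time will be estimated separately. We expect substantially higher order at a similar time, alongside roughly twofold probe slowing. Scaling probe times by a constant would therefore overstate the host response. A cone model with constant diffusion would err the other way, turning confinement into a speed-up.

Calculation. The unit axis u will follow the cross product of the two C–H bonds at sn-2 carbon 5 for DPPC, and of the two N–C bonds for nitroxides. The second-rank correlation ⟨P2(u(0)·u(t))⟩, averaged across molecules and origins, will be fitted with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Runs lacking a plateau will be extended. The table will list order, S, and time, wτ1 + (1 − w)τ2, by species and condition.

Validation. Probes will be added until calculated line shapes converge, before comparison with EPR. Host times will require NMR relaxation data.

Limits. The expectation applies to fluid bilayers, and agreement among laboratories is incomplete. The analyst must check it at each temperature.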